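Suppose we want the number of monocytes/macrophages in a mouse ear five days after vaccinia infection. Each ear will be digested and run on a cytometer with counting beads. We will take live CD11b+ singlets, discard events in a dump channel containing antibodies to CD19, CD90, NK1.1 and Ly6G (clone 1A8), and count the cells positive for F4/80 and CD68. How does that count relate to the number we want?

Start with the cells that can supply the signal. On day 5 in ear skin infected with one or more vaccinia strains, F4/80 and CD68 stain both Ly6C+Ly6G- monocytes and a distinct Ly6C+Ly6G+ population.

Let M be the acquired Ly6G- monocytes/macrophages that pass both marker thresholds, and let G be the Ly6G+ cells that also pass. If a fraction f of G survives the earlier gates, the observed count is:

N = M + fG

In a panel without Ly6G, nothing is set to remove G, so f is close to 1 and N overstates M by about G. Requiring both macrophage markers does not solve this, because both populations carry them. Such a panel needs Ly6G and Ly6C added, with each subset reported separately.

Here, however, the dump channel contains 1A8. Ly6G+ cells leave the analysis before F4/80 or CD68 is examined, making f effectively zero and N equal to M. All that remains is to scale up:

Cells per ear = N × (beads added / beads acquired) / fraction of the ear stained

Use the planned gates and report this value as monocytes/macrophages per ear.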